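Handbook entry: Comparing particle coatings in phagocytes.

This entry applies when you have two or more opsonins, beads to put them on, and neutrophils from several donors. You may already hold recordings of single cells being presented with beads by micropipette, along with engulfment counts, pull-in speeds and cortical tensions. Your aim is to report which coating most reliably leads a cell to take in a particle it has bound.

Pipette counts arise from encounters that an operator creates and maintains. Under those conditions C3b and IgG can look equivalent, although suspended cells leave many more of their bound C3b beads outside. Forced contact is a possible but unproven explanation, and no general correction exists. Use pipettes for mechanics, and rank coatings as follows.

1. Couple an Atto647 oligonucleotide covalently to the beads, then opsonize at equal densities so that amount does not confound identity. Include unopsonized beads as a baseline and FITC to follow total association despite quenching.

2. Shake roughly ten beads per cell at 37°C in serum-free medium, initially for 10–25 minutes. This is the essential change, because contacts now form unaided. Titrate coatings below the uptake plateau, where differences disappear.

3. Halt uptake on ice and halve each sample. Add buffer to one half and complementary BlackBerry Quencher oligonucleotide, at 1 µM final, to the other to silence external beads. Fix both after ten minutes on ice.

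4. Record cells and free beads in one cytometry acquisition, gated separately. The free beads' quenched-to-unquenched ratio, r, measures incomplete quenching and should approach zero.

5. Calculate the internalized fraction, (Q/U − r)/(1 − r), from the background-subtracted mean Atto647 signals of all neutrophils with quencher (Q) and without (U). This assumes equal dye brightness inside and outside. Compare within donors. Avoid percent positive, because a single internal bead masks any number of external ones.

6. Verify bead position confocally. For independent support, score adhesion and spreading separately after 30 minutes on equally coated coverslips, preferably by reflection interference contrast. Include nonspreading cells, since failure to start matters.

7. Match bead size, temperature, antibody source and cell isolation before comparing assays, because these could also cause disagreement. Restrict conclusions to beads, as C3b-coated bacteria are readily internalized.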